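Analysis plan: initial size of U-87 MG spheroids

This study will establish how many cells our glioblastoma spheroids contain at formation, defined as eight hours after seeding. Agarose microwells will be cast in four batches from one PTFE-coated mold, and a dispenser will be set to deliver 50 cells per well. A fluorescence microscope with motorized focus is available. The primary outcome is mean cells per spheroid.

The seeded number will be treated as an upper limit unless imaging confirms clear walls. Demolding can leave defects that retain cells on otherwise non-adhesive agarose, with little benefit from coating or polishing. Retention can reach about half and largely persists for days, so neither a longer wait nor a compact spheroid ensures full collection.

Delivery will be the mean count of ten test dispenses taken under stirring. At eight hours, six spare wells per batch containing fluorescently labeled cells will be imaged in stacks spanning rim to base. Stacks that omit the upper walls will be reacquired.

For each well, starting number will equal delivery minus cells outside the aggregate. Collected fraction will equal starting number divided by delivery. Nuclei will be counted in a few eight-hour aggregates as an independent check.

Seeded and measured values will be tabulated separately by batch, with standard deviation, number of wells and time. No assumed loss factor will be applied, because evidence on retention is sparse and may not hold for our mold or cells.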